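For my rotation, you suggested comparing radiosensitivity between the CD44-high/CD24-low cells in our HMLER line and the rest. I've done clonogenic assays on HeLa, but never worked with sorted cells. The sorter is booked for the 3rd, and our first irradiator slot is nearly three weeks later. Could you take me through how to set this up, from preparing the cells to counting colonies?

Keep your booking and expand the sorted populations separately, attached, in DMEM:F12 (1:1) with 10% serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. Both can hold their phenotypes for about a month. Avoid serum-free mammosphere medium, where attached stem-like cells produce CD24-high cells and the non-stem fraction dies. Stability varies between labs, so recheck CD44/CD24 weekly and on irradiation day. If they drift, re-sort a day or two before irradiating.

1. Dissociate subconfluent cells with Accutase. Stain for CD44, CD24 and viability, including single-stain and fluorescence-minus-one controls.
2. Sort CD44-high/CD24-low and CD44-low/CD24-high cells into medium using a 100 micron nozzle, aiming above 99.5% purity.
3. Pilot their plating efficiencies, which may differ considerably.
4. Seed six-well triplicates in the same medium the evening before, starting with 200, 400, 1,000, 3,000 and 10,000 cells for 0, 2, 4, 6 and 8 Gy.
5. After 10 to 14 days, fix, stain with crystal violet and count colonies of at least 50 cells. Mesenchymal colonies scatter, so check microscopically.

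Normalise to each population's unirradiated control, and aim for three independent sorts.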